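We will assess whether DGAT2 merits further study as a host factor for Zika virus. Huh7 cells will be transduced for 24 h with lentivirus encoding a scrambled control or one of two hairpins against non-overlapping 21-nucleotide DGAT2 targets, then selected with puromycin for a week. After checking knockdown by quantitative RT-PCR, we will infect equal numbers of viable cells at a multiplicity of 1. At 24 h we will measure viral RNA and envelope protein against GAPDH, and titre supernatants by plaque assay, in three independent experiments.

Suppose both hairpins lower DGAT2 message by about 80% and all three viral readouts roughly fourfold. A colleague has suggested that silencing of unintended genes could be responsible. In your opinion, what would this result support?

Let's put the two explanations side by side. Each hairpin could modestly repress tens to hundreds of unintended transcripts, mostly through its seed sequence. But non-overlapping targets normally give different seeds and largely different bystanders. If we allow, very roughly, a one-in-ten chance that a hairpin accidentally cuts replication fourfold, both doing so is around one in a hundred. Loss of DGAT2 explains both results at once.

Could something shared, such as selection stress or saturation of the silencing machinery, be responsible? The scrambled cells undergo the same treatment, and we infect equal viable numbers. A growth difference would have to be severe to cost fourfold in 24 hours, and it would not readily explain lower viral RNA and protein relative to GAPDH.

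The timing also works. A week allows existing enzyme to turn over, leaving perhaps a fifth. A multiplicity of one nominally infects about 63% of cells, and 24 hours covers roughly one replication cycle, so a plateau is unlikely to obscure the comparison.

We should read this as good evidence that DGAT2 supports Zika replication in Huh7 cells and merits further study. Off-target silencing is an unlikely explanation. Rescue with hairpin-resistant DGAT2 is a sensible next step, followed by identifying the affected stage of infection.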